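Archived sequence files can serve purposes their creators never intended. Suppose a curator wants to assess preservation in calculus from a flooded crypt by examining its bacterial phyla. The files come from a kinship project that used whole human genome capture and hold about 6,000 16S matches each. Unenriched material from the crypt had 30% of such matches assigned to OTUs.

Bacterial reads in these files come from DNA carried along with the baited human fragments. Alignment flags apparent 16S reads, and stricter OTU picking accepts only some. After capture, acceptance can be roughly halved, although 16S matches remain as frequent, human fragments grow longer and human DNA stays beneath 1%.

Therefore, multiply matches by the unenriched rate and halve the result, planning here for 900 reads rather than 1,800. Those should still give a similar phylum picture. Evidence across protocols is lacking, so verify both yield and composition using matched uncaptured libraries.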